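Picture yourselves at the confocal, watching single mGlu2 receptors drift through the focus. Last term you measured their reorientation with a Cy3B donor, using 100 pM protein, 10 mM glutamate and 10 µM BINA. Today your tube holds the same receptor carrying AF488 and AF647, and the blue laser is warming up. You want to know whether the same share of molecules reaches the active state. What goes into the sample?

Cut the BINA to 1 µM before you record anything. Under 488 nm light it adds fluorescent background, and last term's recipe surrounds each receptor with a hundred thousand ligand molecules. No arithmetic recovers a burst lost in that glow. Keep glutamate saturating, and the smaller dose should still drive full reorientation while letting bursts stand out. Now, this background is known only qualitatively, from one microscope, so test it yourselves. Measure buffer with and without BINA, then use your green-excited reorientation sensor to verify that both doses activate the same fraction.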